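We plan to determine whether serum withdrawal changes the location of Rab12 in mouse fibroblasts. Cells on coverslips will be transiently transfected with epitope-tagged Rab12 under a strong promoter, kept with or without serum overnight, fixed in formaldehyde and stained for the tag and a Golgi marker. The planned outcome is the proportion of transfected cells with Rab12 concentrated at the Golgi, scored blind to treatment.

The strong promoter matters here, because formaldehyde will retain any surplus soluble protein. In HeLa cells, overexpressed HA-Rab12 looks diffuse when fixed directly, yet gives a Golgi pattern when the cytosol is removed first. If, as is likely, free protein conceals a bound pool, scoring only directly fixed cells would miss real Golgi association. Findings vary among laboratories, so a pilot will check this expectation in our fibroblasts.

For each treatment, one live coverslip will receive 40 µg/mL digitonin for 5 minutes on ice in 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. It will be washed in detergent-free buffer before fixation. Its partner will be fixed directly. Soluble GFP will report washout, and untransfected cells will define background.

Scores from extracted cells will be reported as wash-resistant Golgi signal. Should that signal be missing even from faint, directly fixed cells, claims about intact cells will require live imaging. We will adopt paired scoring if the pilot shows GFP gone and Rab12 overlapping the marker.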